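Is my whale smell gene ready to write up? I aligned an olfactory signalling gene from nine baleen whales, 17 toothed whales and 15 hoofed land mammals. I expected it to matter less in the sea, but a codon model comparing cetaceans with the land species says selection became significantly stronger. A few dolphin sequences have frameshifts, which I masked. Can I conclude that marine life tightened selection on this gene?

**Best answer:** Not yet. Test baleen and toothed whales separately. Assuming you used RELAX, it fitted ω(test) = ω(reference)^K, where ω is dN/dS, with just one K for every cetacean. One group can pull that above 1 (intensified) although the other lies significantly below 1 (relaxed). A tiny p-value offers no protection.

Your frameshifts are a warning of either mixed regimes or alignment trouble, so confirm them in the reads, inspect the alignment and place them on the tree.

Then label toothed whales, internal branches included, as test and the land mammals explicitly as reference. Leave baleen whales unlabelled. Swap the two whale groups for a second run, and correct for multiple testing.

If both K estimates exceed 1, your summary is reasonable. If they point opposite ways, report both, drop the claim about marine life, and check the pooled run without the suspected driver. Also compare branch-model dN/dS and rerun without the broken copies to see whether intact ones are relaxed. Treat a nonsignificant group as unresolved.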